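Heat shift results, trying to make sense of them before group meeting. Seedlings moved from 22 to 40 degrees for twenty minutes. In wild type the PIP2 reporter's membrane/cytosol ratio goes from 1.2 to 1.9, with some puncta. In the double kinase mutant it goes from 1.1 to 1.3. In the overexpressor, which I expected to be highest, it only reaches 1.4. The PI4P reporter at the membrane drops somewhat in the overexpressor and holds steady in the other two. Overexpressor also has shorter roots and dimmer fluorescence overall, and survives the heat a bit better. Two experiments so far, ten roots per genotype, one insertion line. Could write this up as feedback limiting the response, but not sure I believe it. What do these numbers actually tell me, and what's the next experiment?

Your numbers suggest that heat recruits the reporter and that the two kinases supply much of the response, with a rise of about 60 percent in wild type against 20 percent in the mutant. They don't yet show feedback. The overexpressor's 1.4 needs its own baseline, and its dimmer signal makes that ratio the least reliable.

My first suspect is the reporter. In Arabidopsis roots, PH(PLC) sensors can miss even a large kinase-driven rise in PIP2, possibly because endogenous proteins outcompete them. A good heat response in wild type doesn't rule this out, and your PI4P drop fits increased conversion to PIP2. Silencing or different cell geometry can also distort ratios, so subtract background, compare roots of similar brightness, and check whether puncta were counted as cytosol. Next is substrate limitation, which also fits the PI4P drop. Faster breakdown could hide an earlier peak. Short roots and better survival could reflect altered lipids or insertion effects.

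The next experiment is to measure PIP and PIP2 directly, by phosphate-32 labelling and TLC or by mass spectrometry, in all three genotypes at 0, 5, 10, 20 and 40 minutes, with three biological replicates. High PIP2 in the overexpressor would implicate the reporter, a low plateau with falling PIP would favour substrate limitation, and an early peak followed by decline would make feedback worth testing. Add two independent lines, chosen by lipid measurement and crossed to the same reporter stock.

For group meeting, show individual roots by experiment and call the response kinase dependent in preliminary data, with the overexpressor unresolved.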